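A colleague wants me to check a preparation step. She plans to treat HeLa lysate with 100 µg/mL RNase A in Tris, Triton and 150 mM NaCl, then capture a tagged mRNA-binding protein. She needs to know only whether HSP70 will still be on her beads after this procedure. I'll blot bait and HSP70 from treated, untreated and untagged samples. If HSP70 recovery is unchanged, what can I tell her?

HSP70 is notoriously sticky, but the untagged sample will show any background.

I notice that I'd be reporting no effect from an agent that has to work inside a complex, and shielding can produce exactly that. At this salt concentration some mRNA particles escape digestion, probably by burying their RNA, so an RNA tether gets mistaken for a protein contact.

That could well happen here. It only misleads, however, if someone infers what holds the partner on. Her question is whether it's there after this exact procedure, and a hidden tether and a protein contact both give the answer yes.

I'll follow her conditions as written. If HSP70 is above background and unchanged relative to bait, I'll tell her that her preparation retains it.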